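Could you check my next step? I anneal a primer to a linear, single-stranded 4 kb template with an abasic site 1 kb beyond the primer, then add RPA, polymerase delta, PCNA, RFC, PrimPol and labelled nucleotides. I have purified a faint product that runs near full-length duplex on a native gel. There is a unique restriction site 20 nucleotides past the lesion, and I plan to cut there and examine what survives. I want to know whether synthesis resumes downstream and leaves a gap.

A duplex-specific enzyme cannot cut a site inside a single-stranded gap, so gapped products survive digestion. At a replication fork, lagging-strand daughters can also survive a cut 20 nucleotides past the lesion, which calls for additional sites out to about 85 nucleotides. Your template, however, is a single strand. There is no second parental strand to yield a lagging-strand daughter, so your single cut is appropriate. Farther cuts would only sacrifice shorter gaps.

1. Digest the purified product, alongside a fully duplex version that shows whether cutting is complete.
2. Recover the resistant band and run it on a denaturing gel.
3. Look for a stalled strand of about 1 kb and a downstream strand of 3 kb minus the gap.
4. Check that this pair disappears with undamaged template and without PrimPol. Also omit the primer to see what PrimPol initiates independently of stalling.

Report the resistant signal as a lower bound. PrimPol may restart before your site, so cleavage does not rule out a very short gap.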